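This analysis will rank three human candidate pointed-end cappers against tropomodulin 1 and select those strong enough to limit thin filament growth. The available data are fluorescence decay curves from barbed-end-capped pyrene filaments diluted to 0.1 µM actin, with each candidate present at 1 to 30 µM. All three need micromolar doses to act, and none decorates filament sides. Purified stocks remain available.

At 0.1 µM actin, pointed ends only shrink, so these curves cannot rank growth blockers. Growth inhibition can require over a hundredfold less protein, although evidence from one family supplies no conversion factor. Before rejecting any candidate, we will titrate each, alongside tropomodulin, upward from low nanomolar levels using capped seeds and 2 µM pyrene-labeled monomers. Control-normalized initial slopes will be fitted against concentration c as r = 1 − A·c/(K + c), where A is maximal inhibition. Selection will rest on K, the apparent dissociation constant. Decay midpoints will be listed separately as half-maximal inhibitory concentrations.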